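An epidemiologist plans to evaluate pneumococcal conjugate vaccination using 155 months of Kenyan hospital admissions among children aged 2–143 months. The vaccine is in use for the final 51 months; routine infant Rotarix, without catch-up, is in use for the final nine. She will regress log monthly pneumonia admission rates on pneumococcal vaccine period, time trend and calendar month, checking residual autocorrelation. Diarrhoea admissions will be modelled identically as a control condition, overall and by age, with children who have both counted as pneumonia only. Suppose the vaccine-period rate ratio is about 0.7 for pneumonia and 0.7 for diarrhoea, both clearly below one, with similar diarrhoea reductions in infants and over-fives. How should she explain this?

If her interpretation turned out wrong despite clean residuals, where would I look? I would first suspect the control itself. Rotarix arrives within the pneumococcal vaccine period, so it could lower diarrhoea admissions and make a real pneumonia benefit look like confounding.

But could it do enough? It covers only nine of the 51 months. Even halving diarrhoea admissions at every age throughout those months would give a period ratio of roughly 0.88 on a simple log average. Reaching 0.7 would take a fall of nearly 90%. The fitted trend alters that arithmetic somewhat, but without catch-up only a few months of births have been immunised. The over-fives are more decisive: they received no Rotarix, and rotavirus causes little of their admitted diarrhoea, so indirect protection could hardly give them the same reduction as infants. I don't think this explanation holds.

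Could counting children with both conditions as pneumonia be responsible? If vaccination prevented the pneumonia, some of those children would be admitted with diarrhoea alone, nudging the control upwards. To push it down by 30%, many more diarrhoea cases would have to be labelled pneumonia, and nothing here suggests that.

I am left with something shared by both conditions and across ages, such as changed hospital use, admission thresholds, recording or denominators, or a curved background decline that her trend term misses. Any of these could survive an autocorrelation check.

She should report that the control has exposed probable confounding, so the 30% pneumonia reduction cannot be credited to pneumococcal vaccination. The ratio of the two estimates is about 1.0, showing no pneumonia-specific reduction, although that doesn't prove the vaccine ineffective. I would examine other admissions, service changes and the trend's shape, and refit without the final nine months, expecting the diarrhoea reduction to remain.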